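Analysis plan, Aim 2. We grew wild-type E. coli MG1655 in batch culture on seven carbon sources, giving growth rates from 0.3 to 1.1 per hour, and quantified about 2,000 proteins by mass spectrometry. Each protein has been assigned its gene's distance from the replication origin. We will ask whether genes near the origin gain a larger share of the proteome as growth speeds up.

Plotting our own slopes against position is the natural first move, but single-study slopes often have the wrong sign and can hide or reverse the trend. We will therefore add every published wild-type, steady-state dataset spanning at least twofold in growth rate. Within each, we will regress ln(copy fraction) on growth rate, obtaining slope k and standard error SE. Each gene's Σ(k/SE²)/Σ(1/SE²) will be tested against position. We will repeat this on about 100 random condition subsets at several sizes, reporting a correlation still strengthening at full size as a probable underestimate.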